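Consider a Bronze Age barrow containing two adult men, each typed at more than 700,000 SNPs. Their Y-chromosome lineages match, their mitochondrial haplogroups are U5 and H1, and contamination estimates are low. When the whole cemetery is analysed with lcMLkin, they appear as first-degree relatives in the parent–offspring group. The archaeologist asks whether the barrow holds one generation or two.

A hurried pedigree can merge two generations by accepting a sibling label for a parent and child. The risk arises because lcMLkin sometimes overstates k0, the share of the genome with no allele identical by descent, even in well-covered samples. Where sex, age and uniparental markers permit both relationships, shared segments and local mismatch rates should be examined before either is accepted.

In this barrow, the markers permit only one. Full brothers inherit their mitochondria from the same woman, so they cannot belong to U5 and H1. A father does not transmit his mitochondria, but he does give his son a Y chromosome. First-degree relatedness, the maternal difference and the paternal match all agree with the software's classification, and no chromosome-level test is required to choose the type.

Record a father and son in two successive generations. Which man is the father is a separate question that their adult ages at death cannot answer. Look for relatives of the son's mother, who, without inbreeding, will be related to the son alone. If no relatives settle it, leave the direction unstated.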